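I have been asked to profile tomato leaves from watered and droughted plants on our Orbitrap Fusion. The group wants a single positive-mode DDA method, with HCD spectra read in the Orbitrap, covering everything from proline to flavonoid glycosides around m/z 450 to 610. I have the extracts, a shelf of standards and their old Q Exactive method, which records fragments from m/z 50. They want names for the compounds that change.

The setting I must reconsider is that 50. The Fusion tends to detect HCD fragments poorly beyond about five times the first mass, so copying it would weaken ions above roughly m/z 250. That includes the quercetin fragment at 303, which I need for recognizing sugar losses. The usual fifteenfold Orbitrap rule promises about three times too much here.

First, I will enter a fixed first mass of 85 as a working compromise.

Second, I will compare its approximate reach, 5 × 85 = 425, with the ions I need. Rutin's fragment at 465 is somewhat beyond it, and 465 divided by five is 93, so a start near 100 deserves a test. Seeing its precursor at 611 may take a separate scan from about 120.

Third, I will cover what I give up. Proline's main fragment is at 70, so I will add and validate an injection starting at 50 for precursors under 250.

Fourth, I will check all this on our instrument, since the evidence is thin and not every lab finds the same behavior. I will acquire proline, chlorogenic acid and rutin from 50, 70, 85 and 100 with identical collision energy and ion filling settings. I want absolute intensities for the large fragments and intact precursors. Anything that returns as the start rises was being lost to the scan range, however much it looked like overfragmentation. The lowest start that retains my ions wins.

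Fifth, with that fixed, I will try stepped normalized energies of 10, 30 and 50%, aiming to leave the precursor at 15–45% of the base peak.

Last, I will plot my spectra head-to-tail against references over the range both cover. The glycosides get their own inspection, because good amino acid matches would tell me nothing about them.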